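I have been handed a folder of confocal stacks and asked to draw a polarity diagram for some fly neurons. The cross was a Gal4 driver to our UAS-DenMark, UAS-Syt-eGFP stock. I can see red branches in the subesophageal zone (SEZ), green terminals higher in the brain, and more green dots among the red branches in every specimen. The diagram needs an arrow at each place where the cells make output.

A quick diagram would put an output arrow in the SEZ, and that arrow might describe only the reporter. This stock can give stray green staining there, seemingly without Gal4. Agreement between specimens cannot reassure me, since they all inherited the same construct.

What I need most is the reporter on its own. I will cross it to flies without Gal4 and process those brains beside fresh experimental ones, keeping staining and microscope settings the same. The warning comes from a single laboratory and was never quantified, so our stock could prove clean. While the cross grows, I will look for the same pattern in our images of unrelated drivers.

I also need a separate membrane label. A dot earns an arrow only if it follows those branches in single sections and stands clearly above the spread of the controls there. Doubtful cases will need Bruchpilot-short, with its own driverless control.

Today I will draw likely SEZ input and distal output, and note that the SEZ dots are uninterpreted because they may be reporter background.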